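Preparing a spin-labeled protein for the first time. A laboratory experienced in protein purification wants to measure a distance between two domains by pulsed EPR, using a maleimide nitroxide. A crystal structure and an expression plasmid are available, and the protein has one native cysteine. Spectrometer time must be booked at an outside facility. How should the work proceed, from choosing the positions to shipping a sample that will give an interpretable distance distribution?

I would replace the native cysteine, add one cysteine per domain, and measure by Q-band DEER. Ask the facility first about tubes, volume and shipping.

- Choose two or three pairs of exposed, nonconserved helix sites, ideally 2.5 to 5 nm apart, and simulate your label in MMM or chiLife.
- Change the native cysteine to alanine or serine and check activity. If the change is harmful, keep it only if it resists labeling.
- Reduce with 10 mM DTT for 30 minutes at room temperature. Surface cysteines can form disulfide dimers, so confirm monomer for each variant on a nonreducing gel. Desalt into degassed pH 7 buffer. Remove any TCEP too, since reductants can destroy the nitroxide signal.
- Immediately add five to ten labels per cysteine for two hours at room temperature, then purify by size exclusion. If labeling is poor, recheck reduction and desalting, since longer reactions can label lysines.
- Confirm double labeling by intact mass and the sites by peptide mapping, recheck activity, and seek spin counting by continuous-wave EPR, aiming above 80%.
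- Exchange into D2O buffer with 20 to 30% deuterated glycerol to extend the measurable distance, finishing at 20 to 50 µM protein.
- Flash-freeze in the facility's quartz tubes, typically 10 to 60 µL, and send with spares in a dry shipper.

Include a singly labeled control to reveal oligomers. Request traces of about 3 µs for 4 nm or 6 µs for 5 nm, since short traces make widths unreliable. If distributions are too broad, try MTSL, which has a shorter tether.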